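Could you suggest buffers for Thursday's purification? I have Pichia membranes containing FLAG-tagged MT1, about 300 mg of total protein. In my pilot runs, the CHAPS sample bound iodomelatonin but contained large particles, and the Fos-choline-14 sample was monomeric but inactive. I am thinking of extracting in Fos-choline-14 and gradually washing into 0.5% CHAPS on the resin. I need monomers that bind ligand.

Drop the gradual exchange, because a buffer dominated by CHAPS is likely to give you large particles again. Use both detergents from the start, and never let CHAPS outweigh Fos-choline-14. Just 0.1% CHAPS preserves binding. That is about a fifth of its critical micelle concentration, which is fine while Fos-choline-14 provides micelles.

Prepare 50 mM HEPES (pH 7.4), 500 mM NaCl and 1 µM D600, with cholesteryl hemisuccinate at a tenth of the detergent weight. Solubilize at 2 mg/mL protein in **0.25% Fos-choline-14 and 0.1% CHAPS**, adding 1 mM PMSF. After five minutes at room temperature, centrifuge for 45 minutes at 100,000 × g. Use **0.1% of each detergent** for anti-FLAG capture, washing, elution and gel filtration. Expect roughly half a milligram, of which perhaps a tenth will bind.

Only a few compositions have been explored, so verify your monomer pool by negative staining and saturation binding. If it disappoints, vary only CHAPS and keep the smallest amount that leaves the monomers active.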